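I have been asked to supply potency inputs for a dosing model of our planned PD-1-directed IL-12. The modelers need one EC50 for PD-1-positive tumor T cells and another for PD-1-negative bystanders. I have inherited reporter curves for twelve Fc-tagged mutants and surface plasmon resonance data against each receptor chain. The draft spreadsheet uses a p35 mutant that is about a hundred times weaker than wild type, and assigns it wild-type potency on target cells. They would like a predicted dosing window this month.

That spreadsheet assumes the antibody gives back everything the mutation took away. I can't infer that from these data. IL-12 probably catches cells through p40 and IL-12Rβ1, then recruits IL-12Rβ2 through p35. If our mutant still catches cells, a second anchor will do little, and the hundredfold window could be close to none. Bystanders could also soak up the drug.

So my first need is binding on whole cells carrying both chains. I'll titrate all twelve beside wild type, starting with 10 pM to 1 µM and adjusting until wild type saturates. I'll detect the Fc by flow, subtract receptor-negative background, and confirm on activated T cells. Anti-PD-1 stays out because it would hide the differences.

I'll keep mutants that have lost most cell binding but still signal at high doses. The p40 interface is my first place to look. If the current favorite binds normally, it drops down the list, whatever its single-chain affinity.

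Next I'll test matched targeted and irrelevant-antibody fusions on reporters with and without PD-1, spanning both wild-type and untargeted mutant potency. Rescue is EC50(control fusion) / EC50(targeted fusion). It should vanish without PD-1 and shrink as I add free blocking antibody.

To establish that the fusion acts on the cell it binds, I'll mix equal numbers of dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells. At 30 minutes, phospho-STAT4 should exceed the control fusion's level only in the labeled cells.

Finally, I'll count PD-1 and IL-12 receptors with calibration beads and saturating antibodies, checking that the reporter ratio resembles that of tumor-infiltrating T cells.

The capture explanation is inferred from very few designs, and milder p35 mutations might behave differently. I'll therefore use binding to choose what to build, and give the modelers only EC50 values measured on the actual fusions.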